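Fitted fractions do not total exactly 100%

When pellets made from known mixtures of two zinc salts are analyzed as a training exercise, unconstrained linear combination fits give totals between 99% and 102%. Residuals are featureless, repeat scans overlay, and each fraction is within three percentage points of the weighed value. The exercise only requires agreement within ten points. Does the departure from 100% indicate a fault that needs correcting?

No. Totals of 99% to 102% are normal for an unconstrained fit. Each sample and reference spectrum is normalized separately, and small differences in the estimated edge step readily shift the sum by a percent or two. With featureless residuals, reproducible scans and fractions well inside the ten-point tolerance, the exercise has succeeded.

Report the fractions and their totals as fitted, alongside the weighed values, and record the normalization and fitting ranges. If you need values that add to 100%, divide each by the total and say that you did so. There is no need to remake or remeasure the pellets.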